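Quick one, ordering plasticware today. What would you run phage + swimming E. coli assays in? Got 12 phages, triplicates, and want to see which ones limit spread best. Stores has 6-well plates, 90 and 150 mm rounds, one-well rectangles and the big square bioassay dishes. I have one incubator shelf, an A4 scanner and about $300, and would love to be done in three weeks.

Get the 150 mm rounds, which fit your scanner, plus a few big squares for finalists. Wells and 90 mm dishes run out of space early, and rectangles are narrow. About 60 untreated rounds and four squares should fit your budget, but check the stores price.

1. In week one, titre the phages and pilot a few plates to set the timing. Use 60 mL of tryptone medium with 0.3% agar, which tolerates careful carrying.
2. In week two, run one replicate on each of three days, with 12 phage plates and two phage-free controls. Fourteen dishes fit one shelf in short stacks. Put 2 µL of culture centrally and 2 µL of phage at 10^9 PFU/mL 1.5 cm away, then incubate at 30 °C.
3. Scan when the controls are halfway out and again just before they reach the wall. Rank by colonised area relative to that day's controls, noting any sectors that are narrowing.
4. Keep week three for repeats, and run winners and ties in the squares. Rounds can overstate lasting control, because unconsumed attractant can draw a widening sector's flanks back together farther out. Inoculate near a corner, keep humid and follow for at least two days. Photograph these, as they overhang A4.

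Never invert the plates, as soft agar slides. Scan from below with the lid off and a black box over the dish for contrast. If the 150s are out of stock, take 90 mm dishes and inoculate off-centre.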